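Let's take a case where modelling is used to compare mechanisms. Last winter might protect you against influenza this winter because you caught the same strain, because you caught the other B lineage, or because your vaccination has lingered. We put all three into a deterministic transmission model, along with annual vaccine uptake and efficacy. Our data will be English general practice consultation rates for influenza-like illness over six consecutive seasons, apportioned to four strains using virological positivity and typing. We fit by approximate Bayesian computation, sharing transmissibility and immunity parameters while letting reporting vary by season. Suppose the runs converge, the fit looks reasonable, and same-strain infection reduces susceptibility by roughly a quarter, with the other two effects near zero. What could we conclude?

I first ask where the information comes from. Seasonal reporting absorbs much of each winter's overall size, so immunity is mostly inferred from changes in the strain mixture. Six seasons give only five transitions, and I wonder whether one unusual winter could set the ranking. It would have to supply most of the same-strain signal or conceal a comparably large rival effect. With parameters shared across four strains and both alternatives near zero, I think changing the seasons would more likely shift the quarter than reverse the order. Refitting with each season's observations omitted would check that.

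I also wonder how much the zeros mean. Repeat vaccination masks lingering protection, and cross-lineage immunity only shows when enough influenza B circulates. Poor information would tend to leave broad posteriors, however, so estimates concentrated near zero would count against large effects.

I would conclude that, within this model and period, same-strain infection is the main source of protection carried into the next winter, reducing susceptibility by roughly a quarter on average, antigenic drift included. The data need little contribution from B cross-protection or last year's vaccine. That leaves room for small biological effects and is compatible with good vaccine protection in the season it is given.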